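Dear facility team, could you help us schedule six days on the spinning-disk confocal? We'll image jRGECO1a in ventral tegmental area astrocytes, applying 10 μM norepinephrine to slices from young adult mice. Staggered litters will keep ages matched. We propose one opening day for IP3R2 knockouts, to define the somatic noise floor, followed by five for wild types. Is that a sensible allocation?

Imaging groups in sequence would normally raise an age confound, but your staggered litters remove it. The allocation does, though, depend on a mutant serving as a blank. If a backup pathway leaves real signal in a blank, every threshold derived from it is too high.

With GCaMP6f and two-photon imaging, roughly nine in ten knockout somata in this region can respond, probably via other IP3 receptors. Their sustained rise reaches about a third of the wild-type oscillation height. Evidence is limited and your setup differs, but you risk defining biology as noise and having too few knockouts to measure it.

Please book day one for wild types. Labs get conflicting results, for reasons unknown, from near-complete activation at your concentration to no obvious response at 40 μM. Bring hippocampal slices as a positive control. Once your target cells respond, split the remaining days evenly between interleaved genotypes. Estimate noise from each cell's pre-drug recording, and compare amplitude, area and shape across the first minute of response.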